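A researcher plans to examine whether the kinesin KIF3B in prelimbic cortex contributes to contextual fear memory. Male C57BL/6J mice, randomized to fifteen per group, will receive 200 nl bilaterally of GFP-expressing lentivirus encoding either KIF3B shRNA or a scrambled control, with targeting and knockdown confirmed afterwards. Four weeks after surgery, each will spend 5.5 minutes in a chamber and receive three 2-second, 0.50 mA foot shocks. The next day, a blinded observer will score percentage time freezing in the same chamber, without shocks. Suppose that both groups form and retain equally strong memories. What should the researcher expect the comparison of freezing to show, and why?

I am taking the memories as equally strong, so what I need to work out is whether the knockdown could change how that memory appears as freezing. Freezing is scored as immobility, and a hyperactive mouse might freeze less, while a sluggish or anxious one might seem to freeze more. KIF3B transports neuronal cargo and prelimbic cortex influences fear expression, so that possibility deserves some thought.

How large would the effect have to be? With fifteen mice per group, I would roughly estimate that it takes a shift of ten to fifteen percentage points to produce a clear difference. A 200 nl lentiviral injection affects a small patch of cortex and leaves the main motor and freezing circuits intact. Four weeks allows recovery, and the scrambled group shares the surgery, virus and GFP. Mice also freeze very little in a chamber before being shocked, so a modest change in exploration would rarely be scored as complete immobility. I see no particular reason to expect a shift that large, and movement and freezing before the first shock would offer a simple check.

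I also wonder about a ceiling, but three 0.50 mA shocks are moderate training and should leave room for freezing to vary in either direction.

I would therefore expect both groups to freeze well above their pre-shock baseline, very roughly 30 to 60 percent of the time, with no reliable difference between them. Equally strong memories should give similar freezing here, indicating that this local KIF3B knockdown does not detectably alter contextual fear memory at 24 hours.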